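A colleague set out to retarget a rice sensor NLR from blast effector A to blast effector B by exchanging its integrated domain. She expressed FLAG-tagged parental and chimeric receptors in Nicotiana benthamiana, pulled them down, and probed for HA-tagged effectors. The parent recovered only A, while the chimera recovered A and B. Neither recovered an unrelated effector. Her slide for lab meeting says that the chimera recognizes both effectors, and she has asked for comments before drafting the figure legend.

The usual approach is to credit every band to the integrated domain and call it recognition, but this overlooks most of the bait. The chimera keeps the rest of the parent, and A may associate there, directly or through other proteins, without activating anything. The unrelated effector checks general stickiness and cannot show where A attaches.

The essential additions are a domain-deleted receptor, which belongs in the first experiment, and an activation assay.

1. Remove the integrated domain by joining its flanking domains, keeping the same tag.
2. Run the parent, chimera and deletion against A and B together.
3. Even out effector levels using pilot input blots. An abundant effector may need about tenfold less Agrobacterium, such as an OD600 of 0.06 in place of 0.6. Residual association can survive dilution, so keep the deletion.
4. Measure each effector's binding to the purified replacement domain by calorimetry or analytical gel filtration.
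5. Score cell death in separate infiltrations with the helper NLR, including no-effector and no-helper controls. Try another helper allele if the chimera is autoactive.
6. Check the B interaction against a stable control protein shown not to bind in vitro. An untested interface mutant is unsafe, since a large interface can tolerate several substitutions.
7. Read the assays together. If A comes down with the deletion but gives neither domain binding nor cell death with the chimera, its association is unproductive. If B binds the domain and activates the chimera as well, specificity has switched despite the two bands. Claim dual recognition only if both effectors activate it.

Evidence for residual association is qualitative and limited to a couple of transiently expressed receptors, so her own deletion must show whether it applies. Even then, a weak contribution from the new domain remains possible. For now, the slide should say "associates with."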